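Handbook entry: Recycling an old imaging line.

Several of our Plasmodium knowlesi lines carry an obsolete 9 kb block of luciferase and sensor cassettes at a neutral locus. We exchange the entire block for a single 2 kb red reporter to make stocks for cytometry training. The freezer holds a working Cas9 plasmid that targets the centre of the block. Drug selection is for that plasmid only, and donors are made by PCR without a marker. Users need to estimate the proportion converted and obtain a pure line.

1. Start with the existing guide. It leaves each arm about 4.5 kb away, and conversion declines only gradually over such distances, probably because cut parasites lack canonical end joining and usually die unless they use the donor. Gaps above 5 kb are untested.
2. Make each arm at least 800 bp. This choice matters most. Expect around half the survivors to convert, whereas 400 bp arms, although adequate beside a cut, give roughly a quarter as many here. Try longer arms before any second guide.
3. Attach the arms sequentially with nested primers. Stay within about 6 kb overall, because assembly yield drops with length.
4. Count red parasites once the culture recovers, usually in two to three weeks. Earlier counts include unintegrated donor, and a junction band cannot give a proportion. Always count, since the expectations above have limited support.
5. Pick at least ln(0.05)/ln(1 − p) clones, where p is the red fraction, to be 95% sure of one conversion. Ten usually suffices.
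6. Test both junctions and absence of the old block, because parental parasites often persist.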